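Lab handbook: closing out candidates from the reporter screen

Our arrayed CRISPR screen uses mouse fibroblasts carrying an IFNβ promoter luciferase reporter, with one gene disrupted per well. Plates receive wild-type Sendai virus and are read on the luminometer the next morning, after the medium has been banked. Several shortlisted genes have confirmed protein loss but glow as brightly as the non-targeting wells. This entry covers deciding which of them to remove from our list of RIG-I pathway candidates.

A full interferon response to wild-type Sendai can persist after a real contributor has been deleted. Reading light instead of secreted protein does not remove that risk. The screen finds core factors like MAVS but may pass over partial or branch-specific ones.

1. Rescreen with different stimuli before removing any gene. Plate wild-type Sendai beside established C- or V-defective stocks at one dose and read them together, because strains without these interferon antagonists can expose a hidden loss. This step matters most.

2. Add wells for Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. These provide an independent virus and a trigger free of viral proteins. Transfect long poly I:C separately to cover MDA5.

3. Assay banked and fresh medium for IL-6, IFNα and IFNβ. A bright reporter can coexist with failed NF-κB signalling, so log these outputs separately. Verify low IL-6 with IκBα qPCR or an NF-κB binding assay.

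4. Collect a time course of non-α4 IFNα mRNA and secreted IFNα, and check IRF3 dimers. These transcripts depend on IRF7, which can falter while IRF3 works. Start early, since the mRNA difference may invert by 24 hours.

5. Express equal IRF7 in edited and control cells before blotting, because resting fibroblasts have little. Calculate phospho-IRF7 at time t divided by total IRF7 at time zero. Later totals shrink through degradation and would inflate the ratio.

6. Reintroduce a guide-resistant cDNA and repeat a stimulus that revealed the defect, since rescue ties it to the gene. Compare viral replication to see whether antiviral control suffers too.

7. Retain genes with rescuable defects under several stimuli. Leftover interferon suggests a parallel route. Retire genes that are normal everywhere as dispensable or redundant in this line, and mark those tested only with wild-type virus as unresolved, noting dose and time.

We cannot predict how many genes this will recover, because the precedent is a single adaptor with little replication.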